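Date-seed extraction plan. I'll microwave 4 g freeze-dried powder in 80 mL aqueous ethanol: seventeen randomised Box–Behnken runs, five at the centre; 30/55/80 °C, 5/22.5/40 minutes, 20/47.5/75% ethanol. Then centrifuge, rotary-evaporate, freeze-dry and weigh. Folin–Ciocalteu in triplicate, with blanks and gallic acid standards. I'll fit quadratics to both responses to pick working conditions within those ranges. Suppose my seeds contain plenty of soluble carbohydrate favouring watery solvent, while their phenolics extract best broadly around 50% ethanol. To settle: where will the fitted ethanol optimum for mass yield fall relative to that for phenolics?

The thing that could blur your two optima is whether Folin–Ciocalteu distinguishes phenolics from the carbohydrate extracted with them. The usual gallic acid method was worked out largely on wine, and it relies on phenolics being the main reducing substances present. If sugars supplied much of your colour, the apparent phenolic optimum would slide towards water along with the mass.

Date seeds should meet that requirement, though. They are rich in proanthocyanidins and related phenolics, whereas sucrose and polysaccharides barely react, and glucose and fructose respond very weakly at room temperature. Even a severalfold excess of sugar would contribute little colour, while counting fully on the balance.

Weighing also assumes that nothing else substantial dissolves as the ethanol rises. Date seeds contain roughly a tenth of their weight as oil, which could offset the falling carbohydrate if much of it came out. However, triglycerides are poorly soluble even in 75% ethanol, so this is unlikely within your range.

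Expect the fitted mass-yield optimum at a lower ethanol concentration than the phenolic optimum, towards the watery end and possibly at your 20% boundary, with phenolics peaking broadly near 50%. A boundary result would mean only that 20% is the best within the range tested. Express phenolics per gram of starting seed, since expressing them per gram of extract measures purity and can push that optimum higher. If phenolic recovery is your aim, work near 50% and accept the smaller mass.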